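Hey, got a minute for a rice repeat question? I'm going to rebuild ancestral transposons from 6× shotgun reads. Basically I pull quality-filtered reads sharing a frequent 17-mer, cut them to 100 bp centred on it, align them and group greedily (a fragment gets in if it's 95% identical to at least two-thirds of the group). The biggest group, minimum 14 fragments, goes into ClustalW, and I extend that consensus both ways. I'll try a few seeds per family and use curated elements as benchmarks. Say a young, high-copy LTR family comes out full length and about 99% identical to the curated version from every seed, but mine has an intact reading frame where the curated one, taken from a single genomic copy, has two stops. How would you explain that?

Let's follow one copy of the element. It inserts, probably with a working reading frame inherited from an active parent, and then sits in the genome collecting mutations with little selection to keep it functional. Its siblings collect different ones. The curated sequence records one such history, stops included. When we shred all the copies into reads and align them, each private mutation gets outvoted by the copies that retain the original base.

Could our two-thirds rule be manufacturing the result? Changing the fraction would change which borderline fragments get in, but to alter the consensus it has to flip the majority at a position. In a young family, copies that are each roughly 1% from their ancestor differ from one another at about two bases per 100, comfortably within the five we allow. Most fragments get in under any sensible fraction, and high copy number keeps us well above 14. Getting the same answer from every seed also argues against fragile grouping.

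Could we have stitched subfamilies together? Short fragments allow that, but 99% identity along the whole length of a real copy leaves little room for a seriously divergent mosaic. Meanwhile, 1% over roughly 4–5 kb of coding sequence gives us 40–50 differences. With about one random substitution in twenty to twenty-five creating a stop, two stops are just what we might expect.

So we have most likely recovered something close to the family's functional ancestor, while the curated copy has decayed since insertion. We can confirm that by looking at the reads over those two codons, where most should carry the sense codon and only a few the stop. Whether our reconstruction can actually transpose would take an experiment.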